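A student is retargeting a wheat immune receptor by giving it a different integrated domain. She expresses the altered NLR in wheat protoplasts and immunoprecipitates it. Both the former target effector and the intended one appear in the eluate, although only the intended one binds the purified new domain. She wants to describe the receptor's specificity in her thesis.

Question 1: Do two bands mean that both effectors are recognized?

No. The former target may associate with another part of the receptor without switching it on.

Question 2: Which control belonged in her first pull-down?

She needed the receptor with its integrated domain cut out, tested alongside the original and altered versions with each effector. A band that persists does not require the domain.

Question 3: What establishes specificity?

Activation does. She should measure cell death with the helper NLR, omitting effector or helper in controls. A response to the intended effector alone supports a switch.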